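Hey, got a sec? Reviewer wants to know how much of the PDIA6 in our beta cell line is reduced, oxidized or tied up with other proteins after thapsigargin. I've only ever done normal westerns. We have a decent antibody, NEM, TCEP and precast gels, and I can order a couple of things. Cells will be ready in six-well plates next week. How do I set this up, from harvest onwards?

Block free thiols with NEM on intact cells, then split each lysate between a nonreducing blot for disulfide-linked partners and a PEG shift blot for redox state. Order 2 kDa mPEG-maleimide and diamide.

1. Include vehicle, thapsigargin, a reduced control (10 mM DTT, 10 minutes) and an oxidized control (2 mM diamide, 10 minutes). Use one well each, on three separate days.
2. Remove the medium, immediately rinse with ice-cold PBS containing fresh 20 mM NEM, and leave in more of it for 10 minutes on ice.
3. Lyse in 150 µl of 50 mM HEPES pH 7, 1% SDS and 20 mM NEM. Sonicate and leave for 20 minutes at room temperature.
4. Set aside half and run 15 µg with and without reductant, in well separated lanes. Bands above the roughly 50 kDa monomer that disappear on reduction are disulfide-linked complexes.
5. Precipitate the rest with four volumes of cold acetone for an hour at −20 °C. Wash and redissolve in lysis buffer without NEM.
6. Reduce with 10 mM neutralized TCEP for 20 minutes, then precipitate again, because TCEP consumes maleimide.
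7. Redissolve in the same buffer with fresh 5 mM PEG-maleimide, leave for an hour at room temperature, and quench with DTT sample buffer.
8. Run on an 8 or 10% gel and wet transfer. Originally oxidized cysteines now carry PEG, so oxidized PDIA6 runs higher.

Assign bands using the controls, since PEG shifts exceed the added mass. Quantify each as a fraction of its lane, and report the two blots separately because mixed disulfides also count as oxidized after labeling. Give the disulfide-linked fraction as a lower bound, since an active site's second cysteine, if buried, may escape NEM and release the partner during unfolding in SDS. To look for partners lost this way, or if the reviewer means noncovalent partners too, add a co-IP from a digitonin lysate with NEM.

Pilot the controls first, including a sample without PEG, since PEG can weaken transfer and antibody binding. If the signal drops badly, use AMS instead, which gives a much smaller shift and needs a longer run.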